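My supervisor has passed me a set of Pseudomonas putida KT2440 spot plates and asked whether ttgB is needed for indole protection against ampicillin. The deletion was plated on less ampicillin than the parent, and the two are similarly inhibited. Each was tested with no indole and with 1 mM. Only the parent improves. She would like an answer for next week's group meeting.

What catches my eye is that an efflux mutant got its own ampicillin dose but the parent's indole dose. Pump mutants can need less indole, so 1 mM may overshoot. That expectation rests on qualitative evidence, chiefly in P. aeruginosa, and I need to check it here.

I'll spot both strains on 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without their respective ampicillin doses, bag each concentration apart and count at 24 hours. My score will be the log10 gain over zero indole in the surviving fraction, using each concentration's ampicillin-free plate as the denominator. I'll note indole toxicity, treat blank spots as limits and retest stray colonies after growth on plain medium.

If nothing appears, I'll add 0.05 mM, 2 mM if tolerated, and nearby ampicillin doses.

One reproducibly protective concentration would let me tell her that ttgB is not strictly needed. To say it is needed over this range, I'd want no protection throughout and rescue by the restored gene.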